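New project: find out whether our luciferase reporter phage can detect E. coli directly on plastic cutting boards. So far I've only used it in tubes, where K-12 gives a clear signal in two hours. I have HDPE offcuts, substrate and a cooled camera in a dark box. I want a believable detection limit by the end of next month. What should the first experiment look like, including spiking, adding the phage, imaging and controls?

Start with a K-12 dilution series on HDPE, comparing wet spots, dried spots and the same cells in tubes. That gives you a rough limit and shows whether the surface or the drying costs you signal.

Clean the coupons with 70% ethanol, rinse with sterile water, dry, and mark circles about 3 cm apart. Wash log-phase cells and spot 10 µL containing 10 to 10^6 CFU in tenfold steps, in triplicate, plating the suspension for true counts. Let one set just dry, and spot the wet set immediately before adding phage. Swab and plate spare dried spots too, since drying can kill much of a K-12 inoculum.

Cover each spot with 50 µL of phage in LB at your working tube concentration, or about 10^7 PFU/mL. The cells need those nutrients to make luciferase. Incubate in a humid box at 37 °C, with separate sets for two and four hours because dried cells recover slowly. Add substrate at your usual ratio and image after a fixed delay, trying 10, 60 and 300 seconds with 4 by 4 binning. White plastic can glow after light exposure, so keep coupons dark for ten minutes beforehand, and image the brightest ones separately.

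Include at least six phage-only spots, cells without phage, substrate alone, and an already glowing tube reaction spotted onto HDPE. Phage-only matters most, because luciferase carried over in the lysate often sets the background. If it is bright, purify or dilute the phage.

Measure identical regions and set the threshold at the phage-only mean plus three standard deviations. Then run about 20 spots per level near that cutoff, across three days with fresh blanks, and report the lowest applied CFU detected 95% of the time. If dried spots perform poorly, try one to two hours in broth before adding phage. Save the final week for knife-scored boards.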